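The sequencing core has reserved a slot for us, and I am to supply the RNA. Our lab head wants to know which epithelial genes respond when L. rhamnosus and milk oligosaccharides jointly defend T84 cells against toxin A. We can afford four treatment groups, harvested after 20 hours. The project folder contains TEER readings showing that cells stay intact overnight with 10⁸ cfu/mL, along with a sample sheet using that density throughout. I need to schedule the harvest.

The gene list will only answer our question if I harvest wells in which joint protection is occurring. Nothing in the folder shows that. An excessive inoculum can leave TEER normal until toxin is added, and synergy can vanish above 10⁷ cfu/mL. I could spend the whole budget describing failing monolayers. I need to settle the dose first, beginning near 10⁵.

1. I will set the toxin level so that untreated inserts retain about 20% of baseline TEER, and choose an oligosaccharide concentration that protects under 10% alone.
2. I will wash the bacteria to remove MRS, whose own protection would confuse the result.
3. I will run every tenfold step from 10³ to 10⁸ cfu/mL, with and without oligosaccharides, directly on the cells two hours before toxin. Challenged controls will receive plain medium, oligosaccharides or 20% MRS.
4. At 20 hours I will compute R, the ratio of final to baseline TEER, and then protection as 100 × (R_test − R_toxin)/(R_MRS − R_toxin).
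5. I will pick the density with the greatest combined protection after subtracting both individual effects. A winner at the edge means extending the series. The best dose for bacteria alone is no guide, since it may be far higher.
6. I will confirm the choice independently, measuring final counts, pH and cell viability. That run will include killed bacteria plus oligosaccharides, live bacteria plus lactose, and a pH-matched lactic acid control.

I won't exclude a dose for reaching pH 5, because protective cultures can do that, and extra buffer might interfere. I will save RNA from the acid control to check later which responses reflect acidity alone.

Only then will I collect the four challenged groups: untreated, bacteria, oligosaccharides and both. Since 10⁵ rests on little beyond one strain and cell line, the sample sheet gets my confirmed density, and I will read TEER on every insert before lysis.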